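Counting how often someone picks the lower-valued of two options is meant to measure exploration. I've been reading that once rewards reverse, it also counts habit, because the former favourite is now the worse choice. A creature of habit gets scored as an explorer.

Brain imaging has its own version. Enlarging a small head to fit a template makes the target region oversized, so a fixed quota of bright voxels samples just its hottest centre and overstates dopamine transporter binding. Both scores reward a trait nobody intended to measure. Now for my own job.

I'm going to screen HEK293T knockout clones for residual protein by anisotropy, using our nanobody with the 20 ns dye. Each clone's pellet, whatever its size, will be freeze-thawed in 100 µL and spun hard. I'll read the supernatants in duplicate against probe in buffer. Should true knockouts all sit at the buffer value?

I doubt it. My equivalent of habit or head size is nucleic acid content. Bigger pellets will release more DNA and RNA, which may slow the probe, perhaps through viscosity. The best-growing knockouts could look positive, and I'd discard them.

These molecules remain soluble after a hard spin, so clarity tells me nothing about them, and they come before optics on my list of suspects. I'll adjust every clone to 50 million cells per mL, include 5 mM MgCl2, and digest with a Benzonase-type nuclease for 90 minutes at 37 °C before spinning. My threshold for residual protein will come from a confirmed knockout digested identically.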